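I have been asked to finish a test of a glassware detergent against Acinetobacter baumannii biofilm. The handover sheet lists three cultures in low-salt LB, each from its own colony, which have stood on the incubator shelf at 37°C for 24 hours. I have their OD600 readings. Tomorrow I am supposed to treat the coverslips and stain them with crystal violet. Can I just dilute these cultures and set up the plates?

Matching the OD would not be enough if these cultures had come off a shaker. Shaken starters of this species leave much less biofilm on glass a day later, even from an equal starting density, and I would have little for the detergent to remove. These stood on a shelf, however, so they already have the history I want, and there is nothing to regrow. I will mix each one, dilute it promptly to OD600 0.05 in fresh low-salt LB, and give the upright coverslips their usual 24 hours at 37°C.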